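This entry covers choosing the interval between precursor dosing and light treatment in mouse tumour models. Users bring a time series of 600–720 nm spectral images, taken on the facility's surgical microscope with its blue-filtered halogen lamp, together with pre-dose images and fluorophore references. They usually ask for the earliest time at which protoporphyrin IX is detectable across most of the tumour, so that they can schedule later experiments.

1. Fit nonnegative porphyrin and photoproduct references plus a straight baseline, permitting positive and negative slopes. Reflected lamp leakage can exceed autofluorescence, so forcing a downward baseline widens uncertainties and may make onset look late.
2. Count a pixel only when its porphyrin amplitude exceeds its own 99.99% confidence half-width, because sensitivity varies with blood content.
3. Add known signals to pre-dose spectra and refit, because the size of any bias is not established.
4. Choose the earliest time at which the counted pixels cover your required tumour fraction.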